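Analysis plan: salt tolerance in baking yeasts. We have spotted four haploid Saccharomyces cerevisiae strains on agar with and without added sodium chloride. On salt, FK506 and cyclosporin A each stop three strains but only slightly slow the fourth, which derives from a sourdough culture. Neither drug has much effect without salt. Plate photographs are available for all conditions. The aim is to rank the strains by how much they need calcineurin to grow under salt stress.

We will base the ranking on calcineurin deletion mutants and confirm it in liquid culture, expecting deletion to harm the sourdough strain more than either drug did. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, but each must enter the cell, escape efflux, and find enough partner. Both can fall short in one strain while working well in its relatives.

1. Obtain two independent mutants per background, removing both catalytic subunit genes, CNA1 and CNA2. Complement at a native locus where possible, since ectopic rescue may be partial.
2. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A, each with and without salt. Incubate at 30°C for 48 hours.
3. Score each untreated mutant against its untreated parent, allowing for any defect without salt. A loss of n spots represents roughly a 5^n-fold reduction.
4. Compare untreated mutants with treated parents. Poorer mutant growth will suggest incomplete inhibition. Further impairment of a mutant by a drug, particularly FK506, will suggest additional targets.
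5. Compare mutants across backgrounds, because real differences in dependence may accompany incomplete inhibition.
6. Transfer cells from salt plates to ordinary medium for another 48 hours to separate arrest from death.
7. Record triplicate shaken growth curves, with and without salt, for up to 96 hours. A mutant that outgrows the others on agar may lose that advantage in liquid, so we will describe a strain as generally less dependent only if both formats agree.

Until then, the sourdough strain's drug response will be reported as a probable lower bound, provided off-target toxicity does not dominate. Evidence for a gap between drug and deletion is limited and comes from another fungus under heat stress. We will therefore apply no correction factor and let step 4 test for it here.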